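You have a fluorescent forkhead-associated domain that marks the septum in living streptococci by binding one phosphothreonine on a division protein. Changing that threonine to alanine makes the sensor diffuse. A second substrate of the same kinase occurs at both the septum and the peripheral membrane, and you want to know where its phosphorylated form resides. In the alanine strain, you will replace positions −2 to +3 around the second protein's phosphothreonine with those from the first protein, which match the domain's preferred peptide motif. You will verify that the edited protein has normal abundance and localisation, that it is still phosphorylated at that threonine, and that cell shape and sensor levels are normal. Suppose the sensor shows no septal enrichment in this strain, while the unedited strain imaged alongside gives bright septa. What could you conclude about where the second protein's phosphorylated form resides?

A dark septum tells me where the phosphorylated protein is absent only if the sensor would have revealed it there. Several ways of losing the signal are already covered. The edited protein is present in normal amounts, reaches its usual sites and is still phosphorylated, while normal cell shape and sensor levels argue against defective septa or a shortage of probe. The bright unedited cells show that the imaging works, and the alanine substitution removes the original site that would otherwise compete for the sensor.

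Those bright cells, though, demonstrate binding to the first protein, and I have transferred only six of its residues. Is that enough? Forkhead-associated domains do read the residues near the phosphothreonine, especially position +3, so the graft is reasonable. But a preferred peptide motif describes binding to a short, flexible chain. In a whole protein, tight binding can depend on additional surfaces, and the same motif can be folded away, pressed against the membrane or covered by a partner. The kinase evidently reaches this threonine, but a brief catalytic encounter does not guarantee lasting occupancy by a fluorescent fusion. Nor does detectable phosphorylation mean that there are enough sites to stand out above the free sensor.

If binding is weak or the sites are few, I will see no septal enrichment even if every phosphorylated molecule sits at the septum. I could also see none if binding is good and the phosphorylated molecules are spread thinly around the periphery. A clear membrane outline that vanished when the grafted threonine was changed to alanine would support the second explanation, but I have no such observation.

I would therefore draw no conclusion about where the phosphorylated form resides, and in particular I would not call it peripheral. I am confident of that limit, although I cannot tell whether binding has actually failed. Before interpreting further images, I would tether the edited protein at an ectopic site and test whether it recruits the sensor there in a threonine-dependent way.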